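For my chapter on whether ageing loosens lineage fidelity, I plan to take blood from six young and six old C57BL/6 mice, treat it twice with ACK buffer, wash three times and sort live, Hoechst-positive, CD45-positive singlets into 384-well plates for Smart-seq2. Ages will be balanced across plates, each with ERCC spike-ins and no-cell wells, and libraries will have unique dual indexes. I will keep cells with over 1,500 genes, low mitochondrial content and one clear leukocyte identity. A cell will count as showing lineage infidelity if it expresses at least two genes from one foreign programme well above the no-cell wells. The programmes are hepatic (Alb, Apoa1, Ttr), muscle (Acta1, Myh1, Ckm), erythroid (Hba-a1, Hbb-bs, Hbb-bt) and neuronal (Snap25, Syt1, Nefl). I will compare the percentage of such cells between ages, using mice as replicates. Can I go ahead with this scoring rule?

The ACK step worries me, because it bursts red cells and reticulocytes in the same tube as your leukocytes. Reticulocytes alone usually outnumber white cells many times over, and their messenger RNA is overwhelmingly globin. Three washes should remove most of the free RNA, but some can remain on leukocyte surfaces or in attached ghosts and vesicles. Monocytes may also carry red cell material they have swallowed. Smart-seq2 would amplify any of this along with the cell's own transcripts.

Your Hoechst and CD45 gates should exclude free red cells, and requiring one identity helps remove leukocyte doublets. But a healthy lymphocyte carrying a scrap of reticulocyte passes those checks, as well as the gene count and mitochondrial filters. Unique dual indexes largely dispose of index hopping, and balanced plates protect against batch effects. The no-cell wells measure contamination from reagents and handling, so they miss whatever arrives attached to a cell. They could be spotless while the problem is substantial.

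Requiring two genes doesn't help here, because Hba-a1, Hbb-bs and Hbb-bt all come from the same debris. Nor can you count on the error being equal between ages. Old mice are prone to mild anaemia and altered red cell turnover, so they may contribute more reticulocyte RNA. That could give you a consistent difference across mice that looks just like loosening fidelity.

The other three programmes don't share this weakness to any similar degree. You aren't lysing masses of liver, muscle or nerve cells in the tube, and a clean blood draw should contain very little of their RNA. Their positives will probably be rare, though, which means globin could dominate your combined percentage.

I'm confident the rule cannot distinguish erythroid infidelity from carryover, although I can't say how much carryover you will get. Go ahead with the experiment, but score only the hepatic, muscle and neuronal programmes. Report globin separately for each mouse as a likely sign of red cell contamination.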